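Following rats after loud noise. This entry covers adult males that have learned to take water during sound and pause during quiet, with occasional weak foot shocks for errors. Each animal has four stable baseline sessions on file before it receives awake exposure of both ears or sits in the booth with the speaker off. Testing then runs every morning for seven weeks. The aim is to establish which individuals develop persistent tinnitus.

A hasty count from shock-free sessions would label healthy rats as having tinnitus, because unpunished suppression fades.

1. Keep the final training schedule and current throughout, including for shams. Tinnitus-like licking can survive limited punishment while controls stay suppressed.
2. Shock at most half of silent licks, capped at two shocks per preceding frequency band and ten per session, to limit relearning, which remains possible.
3. Confirm that shams stay within the baseline cutoff, since drift invalidates it.
4. Require one or more bands consistently above cutoff through weeks five to seven, because early positives often remit.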